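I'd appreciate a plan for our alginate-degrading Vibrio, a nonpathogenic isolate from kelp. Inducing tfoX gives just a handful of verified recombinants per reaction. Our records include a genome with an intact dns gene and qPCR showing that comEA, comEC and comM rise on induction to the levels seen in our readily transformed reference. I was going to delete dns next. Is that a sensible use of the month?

Poor yields under tfoX can reflect too little QstR, a regulator needed to switch on comEA, comEC and comM. That would justify trying tfoX-qstR co-expression first. Your strain already induces those genes normally, so go ahead with the nuclease deletion. Confirm the mutant by PCR, then transform it alongside its parent in replicate, keeping induction and donor amount identical. Compare resistant colonies per viable cell. Also incubate donor DNA with each culture and run it on a gel. Better DNA survival together with more recombinants would support Dns as the obstacle.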